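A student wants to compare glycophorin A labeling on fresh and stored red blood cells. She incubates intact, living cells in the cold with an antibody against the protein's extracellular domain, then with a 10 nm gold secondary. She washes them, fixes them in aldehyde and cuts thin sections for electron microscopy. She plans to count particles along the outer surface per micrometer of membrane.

Question 1. When can an immunogen mislead you about the labeled side?

It can when antibodies are applied to fixed, processed tissue. K57/1, raised against an extracellular Kv4.2 loop, specifically labels the cytoplasmic side in aldehyde-fixed rodent brain.

Question 2. Does that concern apply here?

No. Both antibodies bound intact, living cells before fixation, so only the outer surface was accessible.

Question 3. How should she count?

She should proceed as planned, counting outer-surface gold on cleanly cross-sectioned membranes, dividing by membrane length and comparing with her usual negative controls.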